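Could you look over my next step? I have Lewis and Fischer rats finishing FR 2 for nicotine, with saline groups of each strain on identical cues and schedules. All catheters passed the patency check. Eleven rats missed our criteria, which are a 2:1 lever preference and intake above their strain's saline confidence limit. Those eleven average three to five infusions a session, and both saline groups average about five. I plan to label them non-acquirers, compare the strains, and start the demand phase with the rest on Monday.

Your plan is sound. Removing rats after FR 2 causes trouble when some of them take substantial drug while pressing both levers about equally. Such animals may begin to favor the active lever once infusions become expensive, so they should go on to the higher ratios. Otherwise, a strain that is slow to discriminate looks less likely to acquire.

Your eleven, however, earn no more infusions than rats receiving saline. Nothing in their intake suggests that nicotine is maintaining their pressing, and carrying them forward would add little. Your threshold also comes from the right source, namely concurrent controls of the same strain.

Record the eleven as non-acquirers, noting which criteria each missed, and keep them in the denominators. Give each strain's proportion acquiring after FR 1 and after FR 2, and compare the strains with Fisher's exact test. Score the saline rats by the same two rules to see how often an animal passes without drug. Then begin demand testing on Monday with the rats that qualified.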